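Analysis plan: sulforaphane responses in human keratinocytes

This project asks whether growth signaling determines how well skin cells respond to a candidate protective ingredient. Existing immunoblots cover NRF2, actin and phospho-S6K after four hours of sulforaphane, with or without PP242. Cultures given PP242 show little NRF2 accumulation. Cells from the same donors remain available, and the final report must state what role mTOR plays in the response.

Attribution to mTOR will require agreement between independent interventions. PP242 can prevent NRF2 accumulation in HEK293T cells when other mTOR-suppressing treatments do not, despite NRF2's short half-life. Because reports are limited and mixed, we will test keratinocytes directly.

We will cross sulforaphane or solvent with vehicle, PP242, Torin1, rapamycin and starvation, titrating PP242 and Torin1 to equal phospho-S6K and phospho-4E-BP1 suppression. Induction, defined as stimulated minus unstimulated NRF2/actin, will be tested against induction under vehicle. Inhibition by PP242 alone will be reported as probably off-target. Inhibition by Torin1 as well will trigger genetic confirmation before mechanistic work.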